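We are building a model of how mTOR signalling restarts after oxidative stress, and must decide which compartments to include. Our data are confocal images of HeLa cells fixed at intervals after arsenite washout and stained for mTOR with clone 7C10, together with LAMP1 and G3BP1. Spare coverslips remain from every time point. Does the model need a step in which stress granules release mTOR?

First stain the spares with a granule-detecting mTOR antibody, such as Santa Cruz sc-1549-R, plus G3BP1. The reason follows from how images arise. Signal reflects the protein present multiplied by how well the antibody detects it there. For 7C10, detection is good on lysosomes but poor in granules, so dark granules cannot justify dropping the release step. Follow lysosomes with 7C10 and granules with sc-1549-R, on parallel coverslips because both are rabbit. Their intensities cannot give relative pool sizes. Evidence for this selectivity is qualitative, so confirm granule staining by mTOR knockdown before modelling it.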